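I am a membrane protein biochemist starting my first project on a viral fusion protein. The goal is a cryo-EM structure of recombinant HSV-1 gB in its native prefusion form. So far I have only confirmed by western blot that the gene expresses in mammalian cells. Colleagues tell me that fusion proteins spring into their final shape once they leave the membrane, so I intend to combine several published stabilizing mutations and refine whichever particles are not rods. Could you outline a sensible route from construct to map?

Try the wild-type protein first. Gently extracted full-length gB is roughly 80% closed prefusion, and borrowed mutations can remove the very state you want. In particular, H516P and N511P obstruct a straight central helix, which the closed trimer needs as much as the postfusion one. You would obtain an open, primed intermediate that passes your test of not being a rod.

I would work in this order.

1. Clone mature gB, residues 31–904, downstream of a signal peptide and an N-terminal affinity tag. Leave its own restraints alone: the membrane-proximal region grips the fusion loops, and the tethering helix around 90–105 connects each protomer to its neighbor.

2. Produce it in human suspension cells, solubilize with DDM/CHS at pH 8, and purify it for grids.

3. Once you have separated the rods, keep classifying in three dimensions. Look for a sealed apex over straight, tightly packed helices, and refine that class as closed gB. Particles that look split from above, with kinked helix tips and fainter tethers, are primed. Tally all three states.

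4. Add a cross-link only if the mixture hinders your work. Choose S392C/A527C with no proline, which fastens domain II to the central helix and makes the population uniformly closed. The similar-looking Q532C design places its cysteine farther down the helix, toward where domain II travels on opening. Even the correct bond deforms the 392 loop, so wild type remains your source for native detail.

5. Judge any mutant by structural comparison with wild type, preferably a map of virion-derived protein. Neither a published "prefusion" label nor antibody binding settles the matter, and even a plausible packing change such as H534F can abolish closure.

Treat the 80% as a planning figure, since it has little independent confirmation and aggregated postfusion trimers may go uncounted. Your first dataset and size-exclusion trace will show how well it holds.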